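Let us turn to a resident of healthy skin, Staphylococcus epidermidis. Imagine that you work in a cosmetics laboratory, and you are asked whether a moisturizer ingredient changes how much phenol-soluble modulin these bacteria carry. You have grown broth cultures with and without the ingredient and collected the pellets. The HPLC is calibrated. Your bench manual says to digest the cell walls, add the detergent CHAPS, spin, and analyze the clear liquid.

You might expect broken cells to give up everything. Yet in Staphylococcus aureus, lysis before CHAPS yields less of these peptides than simply washing whole cells. Perhaps the liberated proteins and lipids drag them into the pellet. So keep your bacteria whole, vortex them for ten minutes in 2% CHAPS or 6 M guanidine hydrochloride, spin, and measure the wash. Call that the extractable surface pool, and never assume that a cleared lysate gives the total. We are borrowing from another species here, so split a pellet and try both treatments yourself.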